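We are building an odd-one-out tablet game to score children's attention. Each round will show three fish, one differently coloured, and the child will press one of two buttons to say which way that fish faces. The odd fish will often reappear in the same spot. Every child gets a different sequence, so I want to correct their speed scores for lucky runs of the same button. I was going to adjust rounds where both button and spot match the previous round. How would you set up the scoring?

Base the correction on each child's whole sequence. In sparse colour search, the last response helps almost solely when the target stays put, but earlier responses also help at other spots. If your players behave likewise, your adjustment will leave some button luck in their scores. You can remove it whether or not fading memory for location is responsible.

1. In pilot data, take rounds whose target spot differs from that of the earlier round being compared. Calculate each child's different-button minus same-button time for one round back, and for two to eight back pooled. Keep a same-spot correction only if both group confidence intervals rule out a benefit large enough to matter.

2. Otherwise, fit an accumulation model with one starting point per spot. Let every press nudge these towards that button, less at more distant spots, with old nudges decaying.

3. Compare its AIC with versions that nudge all spots equally or only the target's, leaving the colour and position priming rules unchanged.

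4. With the best model, predict each round's time with and without the button bias.

Subtract that predicted difference from each observed time, and score the children on the adjusted times.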